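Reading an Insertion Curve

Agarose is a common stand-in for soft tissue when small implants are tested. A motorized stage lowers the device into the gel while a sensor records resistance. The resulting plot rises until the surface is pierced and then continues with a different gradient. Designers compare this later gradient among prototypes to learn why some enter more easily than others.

The gradient alone cannot supply the reason. During short insertions, thin, sharp tips usually cut straight cracks at almost constant force. Thick or blunt ones can generate conical cracks and compress the gel, increasing the gradient by tens of times. Friction may also multiply force, even for sharp tips.

Before assigning a cause, film the crack with DiI at 2 mg/mL in ethanol and measure force during retraction. Substantial resistance on retraction suggests friction or adhesion. Average only runs with matching crack shapes. Agreement among laboratories is incomplete, so confirm these tendencies in your setup.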